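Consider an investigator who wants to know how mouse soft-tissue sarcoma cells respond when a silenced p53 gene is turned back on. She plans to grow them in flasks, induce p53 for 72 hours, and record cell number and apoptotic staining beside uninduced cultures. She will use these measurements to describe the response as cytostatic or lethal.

Measure apoptosis in both Matrigel and monolayers before calling the response purely cytostatic. In Kras-driven mouse lung tumor lines, restored p53 slows division in either setting, but only gel cultures reveal apoptosis at 72 hours. The matrix may enable death or may simply retain dying cells.

The effect is unestablished in sarcoma, and laboratories report differing results. Check it by comparing cleaved caspase-3 with vehicle in each format, scoring monolayers with and without their floating cells. Use flasks alone only if they reproduce the gel's increase, and count floating cells whenever that agreement requires them.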